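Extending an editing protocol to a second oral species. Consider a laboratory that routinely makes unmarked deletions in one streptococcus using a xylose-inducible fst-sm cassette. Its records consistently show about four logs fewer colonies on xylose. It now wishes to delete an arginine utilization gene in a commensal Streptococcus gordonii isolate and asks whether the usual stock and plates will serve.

The answer depends on the exact repressor allele. XylR(A7S) and XylR(A7T) can perform identically in the original host, yet in S. gordonii only A7T selects usefully, a roughly thousandfold difference. Sequence the stock and begin with A7T. Because evidence across strains is sparse, compare available variants in the new isolate at the intended locus before attempting replacement. For several clones, divide CFU/mL without xylose by CFU/mL on 1% xylose. Aim for at least 1,000 with normal uninduced growth. A ratio near one means complete failure and requires a different variant.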